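When does "no difference" just mean that the test was too easy?

I've been reading about yeast, which keep far more of the carrier Pex7 than they need to ferry proteins into peroxisomes. A transport mutant lives off that surplus and looks healthy until the supply is cut back.

Then there are mice immunised with protein crowded with a small chemical group. B cells recognising that group win so completely that losing a genetic brake on dominance changes little. Sparser coating reveals the effect. Both measurements start pressed against their upper limit.

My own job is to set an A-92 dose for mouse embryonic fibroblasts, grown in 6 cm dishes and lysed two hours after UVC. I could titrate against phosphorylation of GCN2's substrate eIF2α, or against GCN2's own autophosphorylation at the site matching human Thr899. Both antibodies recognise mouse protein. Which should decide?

Autophosphorylation sounds more direct, but any output with capacity to spare will understate a loss. The drug is my mutation, and that band may be my normal-looking import or immovable B cell response. If slight activity sustains it, which is unproven, I'd overshoot the dose or decide that A-92 fails in mouse cells.

The analogies can't tell me which band to trust. That comes from human U2OS cells, where A-92 can block eIF2α phosphorylation while sparing Thr899, and can provoke it at higher doses. Other labs' results are uneven, so for fibroblasts this is a suspicion, which probing both sites should settle.

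I'll let eIF2α decide. I'll try vehicle and doublings from 1.25 to 20 µM, with and without UVC, and normalise phospho-Ser51 to total eIF2α. I want the lowest dose that removes the induced rise while its drug-only lane stays at baseline.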